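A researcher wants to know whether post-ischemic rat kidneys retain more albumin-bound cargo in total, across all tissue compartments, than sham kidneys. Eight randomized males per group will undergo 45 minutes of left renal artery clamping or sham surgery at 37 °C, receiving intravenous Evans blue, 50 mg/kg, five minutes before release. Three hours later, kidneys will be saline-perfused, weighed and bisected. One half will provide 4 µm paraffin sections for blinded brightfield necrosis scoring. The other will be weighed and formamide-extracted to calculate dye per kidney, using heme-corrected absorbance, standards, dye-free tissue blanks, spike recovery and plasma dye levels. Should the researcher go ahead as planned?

The quantity sought is total retained cargo per kidney, so the first question is whether Evans blue travels with albumin at this dose. Fifty milligrams per kilogram is about 52 micromoles per kilogram, which in roughly 40 millilitres of plasma per kilogram gives 1.3 millimolar, or about three dye molecules per albumin. Albumin can accommodate that across its several binding sites. A small free fraction will exist, but most dye will arrive bound, and the plasma measurements will reveal unequal exposure between groups.

Next comes what remains after perfusion. Ischemia lets albumin enter the interstitium, lodge in tubular casts and sit in congested medullary capillaries that saline clears poorly. This would undermine a claim about vascular permeability, because extraction cannot tell those locations apart. Here, however, the question explicitly covers all compartments, so dye held in obstructed tubules or vessels belongs in the answer.

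Converting retained dye into a number could also distort the comparison. Injured kidneys contain more water and trapped blood, but reporting dye per kidney avoids dilution by edema, while heme correction and tissue blanks address the pigment. Standards show when an extract exceeds the linear range, and spike recovery tests for matrix effects. Scaling up from one half assumes similar proportions of cortex and medulla, which an ordinary symmetrical bisection provides closely enough. Small cutting errors should add scatter that is modest beside the effect of a 45-minute clamp.

Finally, the dye might compromise the histology. Its red fluorescence could matter for fluorescent staining, but these sections will be read in brightfield. Any blue remaining in four micrometres of processed tissue should be too faint to obscure lost nuclei or sloughed epithelium, and is unlikely to reveal group identity more than the necrosis itself does.

The researcher should go ahead as planned. The measurement matches the stated question, and there is good reason to be confident that the existing controls cover the errors large enough to change the conclusion.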